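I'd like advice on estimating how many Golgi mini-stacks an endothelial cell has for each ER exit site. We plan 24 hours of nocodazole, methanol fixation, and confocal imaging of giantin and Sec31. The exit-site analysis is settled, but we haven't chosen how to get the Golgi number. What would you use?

You need a count of units from objects whose interiors you cannot see. Joined units tend to be entered once, as when sequencing makes a clone with two unrelated DNA inserts seem to have just one. A giantin spot could similarly conceal two stacks, leaving your ratio too low.

After nocodazole, roughly half of endothelial spots can be dimers, so spot counts miss a third of the stacks and inflate their contents 1.5-fold. Other groups' findings are mixed, so check a subset by electron microscopy and establish single-stack length there.

Keep touching pairs whole, deconvolve, and measure long axes. With a 0.6 μm unit, score objects below 0.9 μm as one and those around 1.2 μm as two, inspecting anything much longer. Sum those scores per cell for your ratio.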